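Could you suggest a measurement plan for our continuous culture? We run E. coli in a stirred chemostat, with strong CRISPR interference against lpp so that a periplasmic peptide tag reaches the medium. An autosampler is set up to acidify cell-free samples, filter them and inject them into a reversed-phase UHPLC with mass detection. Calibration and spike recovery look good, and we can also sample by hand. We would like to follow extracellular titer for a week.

Take manual samples and make a gel your primary assay for now. With Lpp this depleted, much of the peptide may travel in outer membrane vesicles that survive acid and get removed before injection. Even a mass detector cannot see material that never reaches it, and your spikes only demonstrate recovery of dissolved peptide.

1. Spin out the cells and split each supernatant. Keep one portion away from acid, filters and ultracentrifugation.
2. Heat that portion in SDS sample buffer and separate several dilutions on a Tricine gel, including purified standards and an uninduced sample.
3. Stain with Coomassie and quantify the full-length band in the linear range. Its micrograms per microliter of original supernatant equal the titer in g/L.
4. Send the other portion through your automated preparation. Rely on the instrument only if paired values agree within replicate error early, midway and late in the week.

Repeat this pairing after changing medium, scale or repression strength. Vesicle enclosure is inferred from a single product and host, so these pairs will decide whether your system is affected.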